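Skimming a pooled analysis of genetic variants, I could easily decide that only widely active DNA-binding proteins help to open chromatin. Yet a protein working in one cell type affects few regions, and unrelated variants elsewhere swamp its signal. Testing each cell type's regions separately brings it out.

Similarly, the regulator DLC1 looks idle when blood-vessel cells are assayed whole. It blocks activation of the signalling protein Rho at the bottom membrane, but active Rho elsewhere covers this up. In both cases, a quiet total contains a strongly affected part.

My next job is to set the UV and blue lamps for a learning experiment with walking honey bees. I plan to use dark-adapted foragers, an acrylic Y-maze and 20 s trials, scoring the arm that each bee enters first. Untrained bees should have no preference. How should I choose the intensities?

Time per arm is the tempting guide, but it too is a total, combining how many enter with how long they stay. These parts can do worse than dilute each other, since by turning the dial I would force them to cancel. Bees happen to leave UV less readily, which is probably why a time match dims it until only about a third enter it first. I could mistake that for learned avoidance.

So I'll calibrate on first entry, testing several ratios, fitting the UV-first fraction against log ratio and taking the 0.5 point. This remedy is untested, so fresh bees must give a confidence interval within a margin that I set beforehand. I'll also plot arm occupancy every second, where I should see excess time in UV despite balanced entries.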